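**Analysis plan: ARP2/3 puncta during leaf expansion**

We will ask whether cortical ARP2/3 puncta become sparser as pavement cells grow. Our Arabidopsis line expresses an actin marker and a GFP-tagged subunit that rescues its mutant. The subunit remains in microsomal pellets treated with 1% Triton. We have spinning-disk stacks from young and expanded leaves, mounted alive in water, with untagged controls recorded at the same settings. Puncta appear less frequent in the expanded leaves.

**Interpretation of low counts.** Sparse ARP2/3 signal can be an artifact when tissue is fixed with aldehydes and then exposed to detergent. The complex can be extracted under those conditions despite its stability in microsomes, and it then needs crosslinking with MBS before and during fixation. Our leaves were imaged alive in water, so there was no opportunity for extraction. We will analyze the existing stacks directly.

**Measurement.** We will outline cells, project a constant depth of cortex, and subtract background. A single detection threshold, chosen using untagged leaves of both ages, will be applied with sample identities hidden. Density will equal the number of puncta divided by the cortical area examined. We will also report puncta per cell, since expansion alone can lower density.

**Comparison.** We will average cells within each plant and leaf stage, then estimate the difference between stages with a 95% confidence interval, treating plants as replicates. A decrease will be read as fewer detectable puncta per unit area. Contact with actin will not be scored as active nucleation.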